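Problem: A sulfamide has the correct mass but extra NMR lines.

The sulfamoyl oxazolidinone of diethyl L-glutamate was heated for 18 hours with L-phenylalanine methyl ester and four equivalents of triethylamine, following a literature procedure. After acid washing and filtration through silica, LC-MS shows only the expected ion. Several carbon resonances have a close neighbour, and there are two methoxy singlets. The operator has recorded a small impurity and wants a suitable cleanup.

The telling detail is that two enolizable stereocentres spent 18 hours in hot base. Treat the doubled signals as a probable second diastereomer, which could be as much as half the sample. Reversible α-deprotonation is the suspected cause, and following a published procedure does not exclude it. The isomer has the same mass, will not wash out with acid and is unlikely to be removed by another plug.

To diagnose it, look for pairs at the α, β and carbonyl carbons, allowing for some overlap. Integrate the methoxy singlets in crude and purified samples. Spike with a reference made from D-phenylalanine methyl ester to confirm the assignment, and use LC-MS to exclude symmetrical sulfamides.

To correct it, remake the compound without heating any basic mixture.

1. Heat diethyl glutamate hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride for 24 hours between 60 °C and reflux. Add no base, and scrub the acidic fumes.
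2. Remove the volatiles, stir the residue in ether for an hour, filter and concentrate. Carry this sulfamoyl chloride straight on.
3. Dissolve it at about 0.14 M in dichloromethane with 1.1 equivalents of phenylalanine methyl ester hydrochloride, and chill in ice.
4. Add 1.3 equivalents of triethylamine last. Full neutralization requires about 2.1, so add more in the cold if the reaction stops short.
5. Stir for 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine, and purify on a column.

Repeat the ratio measurement before and after that column, because the new route is no guarantee. This advice rests on one laboratory's experience, and the mechanism has not been tested. If enantiomeric purity is also specified, use chiral HPLC. Where the oxazolidinone is unavoidable, cut base, temperature and time to the minimum and track the ratio in aliquots.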